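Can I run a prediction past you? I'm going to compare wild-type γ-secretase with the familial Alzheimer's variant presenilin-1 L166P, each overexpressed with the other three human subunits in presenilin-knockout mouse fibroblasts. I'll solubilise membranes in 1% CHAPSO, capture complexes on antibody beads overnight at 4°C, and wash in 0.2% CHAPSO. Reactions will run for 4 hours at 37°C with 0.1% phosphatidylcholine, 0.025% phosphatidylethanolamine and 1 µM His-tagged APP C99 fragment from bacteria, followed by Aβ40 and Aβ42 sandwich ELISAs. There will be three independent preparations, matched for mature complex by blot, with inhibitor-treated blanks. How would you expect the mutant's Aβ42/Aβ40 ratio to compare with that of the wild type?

My first thought is a higher ratio, because L166P impairs successive trimming and shifts the products towards longer peptides, with Aβ40 falling especially sharply. Could solubilisation erase that difference? CHAPSO with added phospholipid supports active γ-secretase, both enzymes get identical treatment, and the defect lies in presenilin itself, so it should survive capture. The mutant will also make less Aβ overall, but that only obscures the ratio if Aβ40 sinks to background, which your inhibitor blanks will reveal. With overexpressed enzyme and four hours of reaction, I'd expect measurable product. So the prediction stands: L166P should give a clearly higher Aβ42/Aβ40 ratio, roughly severalfold, driven largely by lost Aβ40.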